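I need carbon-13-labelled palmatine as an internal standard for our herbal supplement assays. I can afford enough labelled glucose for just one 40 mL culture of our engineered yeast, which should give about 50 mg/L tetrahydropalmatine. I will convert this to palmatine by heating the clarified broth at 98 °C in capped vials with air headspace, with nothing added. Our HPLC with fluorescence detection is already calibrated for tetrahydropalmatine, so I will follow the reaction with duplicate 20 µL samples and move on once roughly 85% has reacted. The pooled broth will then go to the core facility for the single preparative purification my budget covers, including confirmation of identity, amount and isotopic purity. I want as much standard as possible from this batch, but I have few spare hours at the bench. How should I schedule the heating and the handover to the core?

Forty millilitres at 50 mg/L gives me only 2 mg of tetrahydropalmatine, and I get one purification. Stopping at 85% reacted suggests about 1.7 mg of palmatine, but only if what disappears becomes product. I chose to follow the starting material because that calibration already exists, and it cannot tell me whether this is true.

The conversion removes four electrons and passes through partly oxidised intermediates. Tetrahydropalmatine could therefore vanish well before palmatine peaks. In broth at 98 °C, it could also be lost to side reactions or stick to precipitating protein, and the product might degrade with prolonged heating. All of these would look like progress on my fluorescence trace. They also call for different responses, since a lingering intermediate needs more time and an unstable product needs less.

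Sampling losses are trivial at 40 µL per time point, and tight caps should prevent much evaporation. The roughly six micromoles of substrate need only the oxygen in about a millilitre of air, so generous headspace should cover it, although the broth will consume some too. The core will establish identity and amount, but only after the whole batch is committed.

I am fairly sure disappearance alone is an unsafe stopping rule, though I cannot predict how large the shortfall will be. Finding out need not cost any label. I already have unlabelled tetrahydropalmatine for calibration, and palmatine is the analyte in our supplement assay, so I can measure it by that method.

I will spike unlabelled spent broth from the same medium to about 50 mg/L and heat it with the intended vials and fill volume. How long must that series run? With only air as the oxidant, the second step could be far slower than the first. If my last vial contains the most palmatine, I will have learned only that I may have stopped too soon. The series therefore has to continue until the product levels off, even if that takes days.

I will freeze one vial unheated, then pull one each morning and evening for three days and run them together against the palmatine standard, extending the series if it is still climbing. That takes minutes a day. Only what remains missing at the plateau should count as lost to side reactions or precipitate, and any late decline will show where heating begins to hurt.

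The labelled broth can wait in the freezer meanwhile. I will then heat it for the full plateau time, allowing a day or more however early the precursor passes 85%. The core booking will follow that run, with the handover once two samples taken many hours apart confirm that palmatine has stopped rising.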